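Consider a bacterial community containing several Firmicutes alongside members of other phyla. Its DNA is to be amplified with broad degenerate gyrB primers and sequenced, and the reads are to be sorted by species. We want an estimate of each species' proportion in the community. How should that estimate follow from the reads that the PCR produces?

A hasty gyrB tally undercounts some Firmicutes severalfold, because their similar parE gene also amplifies. If a species yields T reads with parE share s, its gyrB count is G = (1 − s)T. Since s varies from zero to about 0.95, normalising cannot cancel the loss.

Assigning against both genes recovers P = sT, giving abundance (G + P) / Σ(G + P), unhalved. Yet T need not track cell numbers better than G does, and some parE-rich taxa stay low. Compare both versions with a mock community, and adopt the sum unless it fits worse.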